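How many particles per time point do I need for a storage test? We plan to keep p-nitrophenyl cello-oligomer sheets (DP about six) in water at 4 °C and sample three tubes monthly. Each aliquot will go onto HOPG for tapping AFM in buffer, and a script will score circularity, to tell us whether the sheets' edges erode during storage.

Best answer: Your count depends on whether the shape of a deposited particle represents its shape in the tube. A support may remodel delicate assemblies or pick out an unrepresentative subset. That error recurs in every image, and averaging cannot remove it.

On HOPG, this material already looks circular and soft, with tracking too poor for reliable outlines. You could mistake that for erosion, or miss real erosion because the starting sample looks round too. A height check would falsely reassure you, since these features are only about 0.5 nm lower than the rigid sheets seen on mica.

Run the whole series on mica, including time zero. The day before each session, spread 60 µL at about 4 mg/mL on 1 cm² of freshly cleaved surface. Air-dry for 16 hours, rinse, and image in 50 mM sodium acetate, pH 5.0. Keep this constant, because the effect of drying is unknown and dilute, never-dried deposition is untested. Then choose your count from the scatter among isolated sheets in a mica pilot, treating the tubes as your replicates.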